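Minutes after enzyme is added to a lipid drug formulation in simulated gut fluid, much of the drug can sink into dense oil and precipitate. The aqueous concentration then partly recovers, so a final sample conceals the plunge.

Non-growing yeast living on isotope-labelled formate show the reverse shape. Label builds up in their metabolites and can then recede, probably because starving cells draw on old, unlabelled carbon. A late harvest understates incorporation. In both cases, an extreme passes before anyone looks.

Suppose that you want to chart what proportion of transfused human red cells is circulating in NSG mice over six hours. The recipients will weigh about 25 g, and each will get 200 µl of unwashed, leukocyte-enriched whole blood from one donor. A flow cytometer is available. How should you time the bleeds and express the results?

This is another triggered process that could change course between observations, so the apparent story depends on when you sample.

| Part | Digestion | Yeast | Transfusion |
|---|---|---|---|
| Trigger | Enzyme | Formate | Injection |
| Early change | Aqueous drug falls | Label rises | Human cells leave blood |
| Reversal | Partial recovery | Label falls | Cells apparently return |

The mechanisms differ, and transfusion adds a complication: treating a depleted first sample as the full dose inflates every later value.

By five minutes, human cells are probably already partly sequestered. With this product, that bleed lies in the trough, and red cells normalized to it tend to climb above 100% over 2–4 hours.

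Map the trough in a pilot sampled closely from one minute, then fix your bleed times. Add about 20 µl of washed fluorescent mouse red cells and measure the human-to-tracer ratio before injection. Divide each blood ratio by that value, and report this recovery beside raw and normalized frequencies.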